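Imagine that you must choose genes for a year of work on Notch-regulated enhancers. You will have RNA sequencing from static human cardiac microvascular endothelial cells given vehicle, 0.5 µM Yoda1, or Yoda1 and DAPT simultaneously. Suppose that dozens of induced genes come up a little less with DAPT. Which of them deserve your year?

You can't choose yet, because DAPT also turns down the calcium response to Yoda1. Expect roughly 30% less, although that estimate has little evidence behind it. Your genes might just be responding to a weaker signal. So repeat the experiment with the ADAM10 inhibitor GI254023X at 5 µM, which suppresses Notch1 cleavage in these cells without detectably disturbing calcium. Measure calcium with each drug and its vehicle under your sequencing conditions. If DAPT lowers it, spend your year on genes that a calcium-sparing blocker also reduces, and leave the others unresolved.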